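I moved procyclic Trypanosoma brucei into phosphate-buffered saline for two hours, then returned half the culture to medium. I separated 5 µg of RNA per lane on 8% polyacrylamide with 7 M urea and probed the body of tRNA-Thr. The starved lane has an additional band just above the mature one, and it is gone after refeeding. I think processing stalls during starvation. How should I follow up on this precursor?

A starvation band just above tRNA-Thr, in this organism and on this gel, is where the CCA-less form runs. It migrates more slowly than mature tRNA despite being three nucleotides shorter, so its height is no evidence for a precursor.

Identify its 3′ end before studying processing. Treat the starved RNA with CCA-adding enzyme plus ATP and CTP, keeping a mock reaction for the next lane. Restoring the tail should move the extra band down to the mature position. A true precursor would instead light up with a leader or trailer probe.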